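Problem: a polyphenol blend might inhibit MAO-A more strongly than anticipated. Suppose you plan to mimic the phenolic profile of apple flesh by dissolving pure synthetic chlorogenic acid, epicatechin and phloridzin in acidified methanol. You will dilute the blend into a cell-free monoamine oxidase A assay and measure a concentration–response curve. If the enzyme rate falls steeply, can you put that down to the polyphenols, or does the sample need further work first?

Action: use the ordinary assay controls and read the curve as usual.

Extra work is needed when the sample is an acidified-methanol extract of apple flesh. Such extracts, as known for Annurca, retain thaumatin-like protein, and the fraction containing it inhibits MAO-A at low micromolar concentrations. They call for a gel and, if a band shows, assays before and after protein removal. Your blend is made from pure synthetic compounds. Although the solvent is similar, no fruit has been in it, so there is no fruit protein to remove.

Prepare a dilution series, holding the final methanol concentration constant and checking that the buffer absorbs the acid without a change in pH. Include a matched solvent control, a known inhibitor, and wells without enzyme to measure background. Check that the blend does not disturb the detection reaction. Express each corrected rate as a percentage of the solvent control and fit the IC50.

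With those controls in order, report the inhibition as the activity of the polyphenol blend, without a gel or separation.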